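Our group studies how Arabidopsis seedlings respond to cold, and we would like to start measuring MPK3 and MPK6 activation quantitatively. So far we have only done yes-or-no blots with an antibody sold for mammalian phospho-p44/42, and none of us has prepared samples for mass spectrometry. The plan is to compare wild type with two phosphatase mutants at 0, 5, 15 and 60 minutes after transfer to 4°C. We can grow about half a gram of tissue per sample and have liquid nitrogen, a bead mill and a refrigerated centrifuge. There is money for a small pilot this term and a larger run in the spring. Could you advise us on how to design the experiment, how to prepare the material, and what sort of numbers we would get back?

I would use quantitative blots for the pilot and save mass spectrometry for spring. Your antibody recognises the conserved activation loop and distinguishes MPK6 (about 46 kDa) from MPK3 (about 43 kDa) by size.

Start with wild type at all four times in three independently grown batches. Add room temperature mock transfers, since handling activates both kinases, a positive control (100 nM flg22, ten minutes), and ideally mpk3 and mpk6 mutants to confirm the bands. In spring, run all three genotypes in four batches, giving 48 samples plus controls. Agar plates cool slowly, so use prechilled medium on 10 to 12 day old seedlings rested overnight in liquid.

Blot dry and freeze within 30 seconds, then mill frozen. Extract 100 mg in 200 µl of 50 mM Tris pH 7.5, 150 mM NaCl and 1% Triton with protease and phosphatase inhibitors. Spin at 16,000 g for ten minutes at 4°C and run about 20 µg on 10% gels. Use fluorescent detection, check linearity with a dilution series, and include a pooled reference on every gel. Normalise to total MPK3 and MPK6, since abundance may differ in the mutants.

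You will get relative phosphorylation, probably peaking around 15 to 30 minutes, so consider adding a 30 minute point. Twofold differences should be detectable, but 20% probably won't be. Express values against the reference, because time zero is faint and noisy, and test log values for genotype, time and their interaction, with batch as a block.

Check your antibody's datasheet, as some also bind singly phosphorylated kinase, pooling it with the fully active double form. Phosphatase mutants could shift that balance, and targeted mass spectrometry can separate the forms if you need to. Store the spare powder at −80°C and ask a facility now about parallel reaction monitoring. They typically want 0.5 to 1 mg protein for digestion and phosphopeptide enrichment, extracted their way, without Triton. You would get relative peak areas, or absolute amounts with a heavy peptide standard for each form.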